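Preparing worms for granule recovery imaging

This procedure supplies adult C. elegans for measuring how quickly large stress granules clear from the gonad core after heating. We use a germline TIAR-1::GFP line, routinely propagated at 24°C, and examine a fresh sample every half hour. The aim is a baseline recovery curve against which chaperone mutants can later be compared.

Raise every animal for this assay at 20°C. Worms grown at the stock temperature rarely build large core granules, leaving almost nothing to follow.

1. **Verify the signal at 20°C.** If the transgene goes silent, use endogenously tagged TIAR-1.
2. **Feed larvae at a measured 20°C from hatching.** A late transfer may not undo warm growth.
3. **Pick mid-L4s around day two and age them 18–20 hours at 20°C.** This standardizes their stage.
4. **Give sealed, seeded plates three hours in 31°C water.** Unheated siblings provide the background.
5. **Take the first images immediately.** Clearance takes only about four hours.
6. **Score core granules as large, small or absent.** Use cutoffs from 20°C pilot animals, and exclude oocyte and perinuclear granules, which are distinct populations.
7. **Require large granules in the great majority at time zero.** Oocyte foci and heat-shock reporters are inadequate checks because warm-grown worms pass both. If the cores fail, investigate the incubator first.

Whether brief warming also interferes is unknown, so test any accidentally warmed batch beside one held at 20°C.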